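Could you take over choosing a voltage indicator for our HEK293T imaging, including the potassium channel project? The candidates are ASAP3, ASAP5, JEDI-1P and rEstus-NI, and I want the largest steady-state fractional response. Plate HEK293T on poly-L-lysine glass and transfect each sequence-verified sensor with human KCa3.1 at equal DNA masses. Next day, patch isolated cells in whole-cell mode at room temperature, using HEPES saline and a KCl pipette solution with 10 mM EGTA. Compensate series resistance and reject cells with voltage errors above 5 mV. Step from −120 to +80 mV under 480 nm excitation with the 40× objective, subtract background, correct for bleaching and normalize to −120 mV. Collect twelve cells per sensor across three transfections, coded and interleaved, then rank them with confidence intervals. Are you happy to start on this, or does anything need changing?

The main question is whether coexpressed KCa3.1 could distort the comparison. A large potassium current would create series resistance errors at the ends of the voltage range. However, this channel is opened by intracellular calcium rather than voltage, and 10 mM EGTA with no added calcium should keep it largely closed after dialysis. Compensation and the 5 mV rejection limit cover residual current. A silent channel would defeat an experiment on channel activity, but here the amplifier sets the voltage, so it helps the measurement.

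Normalization could mislead if the candidates responded in opposite directions, because dimming cannot exceed 100% whereas brightening can. All four are related sensors that dim on depolarization, so −120 mV provides a common bright reference, and fractional dimming ranks them in the same order as fold change. Their voltage midpoints differ, meaning that the winner over 200 mV need not be the steepest near rest. The stated criterion is the largest steady-state fractional response, though, and the voltage steps will already show behaviour over narrower intervals.

Optical and expression effects also deserve consideration. Excitation at 480 nm suits all four green indicators, and background subtraction and bleaching correction address the main measurement biases. Equal DNA masses do not guarantee equal expression, but a fractional readout largely cancels that difference. Sensor retained inside the cell will dilute the response, which is a real aspect of its usefulness in HEK293T. Room temperature slows the kinetics, but these indicators settle within roughly milliseconds to tens of milliseconds, so ordinary steps should reach a plateau. Patching isolated cells avoids electrical coupling and fluorescence from unclamped neighbours.

The comparison can start as planned, without changes. The risk that channel current, normalization or unequal expression will produce a false ranking appears low, and confidence is fairly high that the experiment will identify the largest steady-state response under these conditions, or show that the leading sensors are too close to separate.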